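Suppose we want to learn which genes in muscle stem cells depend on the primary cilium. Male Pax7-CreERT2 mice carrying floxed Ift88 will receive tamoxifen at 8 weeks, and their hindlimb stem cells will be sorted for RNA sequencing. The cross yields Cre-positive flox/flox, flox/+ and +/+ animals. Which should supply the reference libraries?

Every fold change arises by dividing knockout expression by reference expression, so any defect the groups share is discounted. Although flox/+ mice are customarily considered normal, their stem cells fall between wild type and knockout in ciliation in young males. Strength recovery after injury is intermediate too. Which transcripts follow this pattern is unknown, but any that do will show smaller changes against a heterozygous or pooled reference. Prepare the reference libraries from tamoxifen-treated, Cre-positive +/+ littermates, and sequence heterozygotes as their own partial-loss group.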